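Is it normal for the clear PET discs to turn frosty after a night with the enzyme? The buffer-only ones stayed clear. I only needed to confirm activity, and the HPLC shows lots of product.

Yes, that's normal. The enzyme erodes PET unevenly, leaving microscopic pits that scatter light, so a clear disc turns frosty. Heat can also cloud PET by crystallizing it, but your buffer-only discs would have clouded too. With clear controls and plenty of product on the HPLC, you've confirmed activity and don't need any further tests.

If you'd like a picture for your records, rinse a treated disc and a control in water, let them dry and photograph them side by side against a dark background. The frosting shows up much better dry, because water fills the pits and hides it.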